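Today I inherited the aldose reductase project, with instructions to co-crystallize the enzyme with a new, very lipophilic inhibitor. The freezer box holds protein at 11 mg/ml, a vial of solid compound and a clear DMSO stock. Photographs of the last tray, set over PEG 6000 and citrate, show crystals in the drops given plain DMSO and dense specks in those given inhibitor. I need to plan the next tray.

Specks like these form when a drop dilutes the DMSO that kept a compound dissolved, and enough precipitate can prevent crystal growth. Using less inhibitor might sacrifice occupancy, so I will replace the solvent first. I will take the solid to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, then pipette 0.2 µl into each 2 µl drop. The formulation has little evidence behind it, so DMSO goes alongside, each with no-protein and no-inhibitor controls. Any crystals will still need an omit map.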